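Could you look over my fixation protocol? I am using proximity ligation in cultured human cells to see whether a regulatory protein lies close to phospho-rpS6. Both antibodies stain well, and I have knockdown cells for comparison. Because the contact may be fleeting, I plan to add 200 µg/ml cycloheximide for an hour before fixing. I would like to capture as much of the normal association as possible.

Use 100 µg/ml for 15 minutes at 37 °C instead, and fix straight away. Your longer, stronger treatment can remove the very signal you want. Ribosomes remain on mRNA, yet proteins that depend on active translation may depart. That treatment can also induce eIF2α phosphorylation, a sign that initiation has shut down. Emetine carries the same risk despite being irreversible.

Run vehicle alongside the mild treatment, and keep your original condition and puromycin as two disruption controls. Convert dots per cell to retained signal with (treated − knockdown)/(vehicle − knockdown).

Blot parallel dishes for phosphorylated and total eIF2α. The mild treatment passes if retention is about one and phosphorylation has not risen. If it fails, use less drug, less time or no drug. Measure your protein and phosphorylated and total rpS6 as well, since their abundance affects counts. Finally, use sucrose gradients to verify that the protein accompanies polysomes after mild cycloheximide and shifts away after puromycin.

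These conditions have support from only one protein, so let your own controls decide.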